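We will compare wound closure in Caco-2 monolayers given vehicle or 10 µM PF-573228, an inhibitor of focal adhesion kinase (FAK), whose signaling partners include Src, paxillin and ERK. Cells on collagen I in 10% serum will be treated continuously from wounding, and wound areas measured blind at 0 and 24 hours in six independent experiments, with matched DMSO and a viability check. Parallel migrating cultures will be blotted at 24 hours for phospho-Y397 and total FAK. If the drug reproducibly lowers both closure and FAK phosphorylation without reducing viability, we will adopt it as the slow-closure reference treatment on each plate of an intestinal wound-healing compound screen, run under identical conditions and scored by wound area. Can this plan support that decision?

The first thing I wonder about is the dose. At 10 µM, PF-573228 is well above what inhibits purified FAK, and it may hit other kinases, including some involved in the cell cycle. Lower phospho-Y397 would show that FAK signaling has fallen, but not that this is why closure slowed. And in 10% serum over 24 hours, division can contribute to closure, so a cytostatic effect could pass the viability check and look like slower migration.

Does that matter for what you're deciding, though? You want a treatment that reliably leaves a larger wound, in a screen scored by wound area under identical conditions. Whether it gets there through FAK, another kinase or reduced proliferation, it does that job. A second inhibitor or a division block would help explain the effect without changing whether you adopt it.

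What would hurt is a wound that stays open because the monolayer is dying or peeling, and interfering with adhesion signaling could do that. But you have the viability check for death, and sheet lifting would be visible in the very images you use to trace the wound.

Then there are the other things in the well. DMSO can affect membranes and growth, but it's matched. Serum binds drug and supplies growth factors, while collagen I stimulates integrin signaling, so either could blunt the inhibition. The compound could also lose activity or partly precipitate over the day. All of those would show up as a weak or erratic effect on closure, in which case your own rule rejects it. Since the screen uses the same serum level, coating and exposure, the effect you measure is the one you should expect there.

Could the blot mislead? It averages edge cells with those farther back and samples only the endpoint, so it might understate local or early inhibition. That makes your criterion harder to meet, but it can't make an ineffective reference look effective. As for reproducibility, the zero-hour images account for starting wound size, blinding protects the scoring, and six independent experiments show how the separation from vehicle holds up between runs.

So yes, the plan can support that decision. Run it as designed, and adopt the drug as your slow-closure reference if it meets your criteria.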